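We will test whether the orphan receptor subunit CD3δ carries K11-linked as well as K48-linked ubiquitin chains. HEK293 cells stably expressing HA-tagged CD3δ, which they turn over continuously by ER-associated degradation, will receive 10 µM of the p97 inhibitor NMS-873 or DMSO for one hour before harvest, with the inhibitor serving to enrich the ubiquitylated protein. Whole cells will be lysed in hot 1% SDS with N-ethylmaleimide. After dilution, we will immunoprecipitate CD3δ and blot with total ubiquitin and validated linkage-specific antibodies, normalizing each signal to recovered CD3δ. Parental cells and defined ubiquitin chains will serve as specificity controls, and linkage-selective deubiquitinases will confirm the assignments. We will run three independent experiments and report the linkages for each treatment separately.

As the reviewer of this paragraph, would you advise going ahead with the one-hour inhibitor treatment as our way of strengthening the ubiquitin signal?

Unassembled CD3δ typically turns over on a scale of an hour or two, so a one-hour block should catch a sizable fraction of the pool on its way to degradation. Because p97 extracts the protein after ubiquitylation has begun, conjugates that would ordinarily last minutes should accumulate, plausibly severalfold. NMS-873 at 10 µM should act quickly enough for this, and an hour leaves little time for cell death or extensive changes in the abundance of ligases.

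The main risk follows from that same enrichment. If the signal rises fivefold, about four fifths of it comes from material retained by the drug, and those chains have had extra time to be extended, trimmed or branched. Their balance of K11 and K48 could therefore differ from that during normal turnover. This would be a flaw if the treated sample stood in for untreated cells. However, you include DMSO and report the linkages for each treatment separately, so K11 found only with the inhibitor will be presented as a finding under p97 inhibition. The same comparison covers any effect of the drug on the free ubiquitin supply.

Blocking p97 also enriches many other ubiquitylated proteins, which together will far outweigh CD3δ. Hot SDS should separate them from it before immunoprecipitation, and the parental cells will reveal what sticks to the beads. Whole-cell lysis means that a shift between membrane and cytosol should not distort recovery, while heat and N-ethylmaleimide protect the chains from trimming in the lysate. Abundant K48 chains could produce a false K11 signal through even slight antibody cross-reactivity, but the defined chains and selective deubiquitinases test that directly. Three independent experiments are reasonable for establishing whether a linkage is reproducibly present.

I am fairly confident that the treatment will strengthen the signal, and the design supports the claims you intend to make. I advise going ahead as written.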